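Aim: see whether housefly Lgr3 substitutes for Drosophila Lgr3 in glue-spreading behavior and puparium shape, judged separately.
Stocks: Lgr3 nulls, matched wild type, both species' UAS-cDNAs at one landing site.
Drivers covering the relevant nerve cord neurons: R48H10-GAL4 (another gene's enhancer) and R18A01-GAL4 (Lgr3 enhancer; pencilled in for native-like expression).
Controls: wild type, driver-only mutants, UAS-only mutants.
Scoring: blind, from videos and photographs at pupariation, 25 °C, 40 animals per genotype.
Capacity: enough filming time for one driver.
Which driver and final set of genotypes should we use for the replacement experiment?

The two cDNAs share a landing site and will share a driver, so insertion position and expression pattern should not separate the species. UAS-only mutants cover leaky expression, while blind scoring at one temperature limits observer bias and variation in GAL4 activity.

What separates a rescued animal from wild type, besides the source of its receptor? It carries a driver, which need not be inert. R18A01 adds a copy of Lgr3 regulatory DNA, which might compete for factors acting in the very neurons under study. GAL4 itself, or the stock's background, could also disturb them. A brief motor program such as glue spreading could be disrupted even while puparium shape is restored.

Would the listed controls show this? Driver-only mutants would reveal an unexpected improvement, but if nulls already fail to spread glue, they cannot reveal an additional defect. Both cDNAs would simply appear unable to restore the behavior. The failed Drosophila rescue would warn against blaming the housefly protein, but the filming time would be gone and half the question unanswered.

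Does native-like expression justify preferring R18A01? The question is whether one protein can do another's job in the relevant neurons, and both drivers reach them. Expression elsewhere under R48H10 would be shared by both cDNAs. R18A01 therefore offers little that this comparison needs, while adding a possible entanglement with the pathway being tested. That is a risk rather than a demonstrated defect, but it tips the choice. R48H10 could have effects of its own, which would be visible in animals with working Lgr3.

Use R48H10-GAL4 with seven genotypes: matched wild type, driver-only nulls, both UAS-only nulls, nulls with the driver and each cDNA, and one addition, the driver alone in the wild-type background. Film that addition first, alongside wild type. If both traits are normal, complete the set at 40 animals each and judge housefly against Drosophila rescue separately for each trait. If either is disturbed, give the remaining filming time to R18A01, starting with the same control.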